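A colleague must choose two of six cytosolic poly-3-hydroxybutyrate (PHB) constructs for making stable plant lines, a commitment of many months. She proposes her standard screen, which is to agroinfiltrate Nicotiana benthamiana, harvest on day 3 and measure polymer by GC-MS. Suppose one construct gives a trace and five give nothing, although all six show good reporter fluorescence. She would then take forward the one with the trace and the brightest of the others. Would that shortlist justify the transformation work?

The detail that stands out is the day-3 harvest. It suits a reporter, but working cytosolic PHB constructs can be blank throughout days 3–5 in this host. Although the evidence for that is sparse, her five blanks could not be ranked or ruled out, and fluorescence would be no substitute for a polymer measurement. I would ask for this screen before any transformation begins.

First, she should infiltrate mature leaves of four- to five-week-old plants, with replicate plants for every construct. Pathway and P19 strains should be mixed equally at OD600 0.5, and pathway-free controls should follow the same schedule.

On day 5 she should take a sample, then give the remaining leaves a second infiltration with the identical mixture. The main harvest comes on day 13. This combination gives quantifiable PHB, though its timing may vary with construct output. It is unclear whether waiting or re-dosing does the work, so all six should get both. She should watch the leaves and bring the harvest forward if they begin to die.

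Each 20–250 mg sample is extracted with 4 mL methanol once and 4 mL ethanol twice, at 55 °C for an hour each time. The residue is heated at 100 °C for four hours with 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate. She then adds 4 mL of 0.9 M NaCl, silylates 25 μL of the bottom layer and measures m/z 189 relative to the internal standard at 203, using pure PHB calibrants.

If nothing appears, a PHB-spiked leaf will show whether the assay needs attention. She should not eliminate candidates for a negative day-13 immunoblot, as enzymes can escape detection under conditions that give polymer.

The extra days are cheap beside months spent on the wrong lines. She should withhold the shortlist and choose her two candidates by day-13 PHB per gram.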